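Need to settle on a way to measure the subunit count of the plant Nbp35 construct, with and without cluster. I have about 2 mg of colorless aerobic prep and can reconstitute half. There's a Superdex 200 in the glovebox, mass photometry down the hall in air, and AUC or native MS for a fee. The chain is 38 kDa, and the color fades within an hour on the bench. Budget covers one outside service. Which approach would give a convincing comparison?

I'd strip the prep of metals first, then spend the fee on sedimentation velocity AUC, with cells loaded and sealed anaerobically, and support it with the glovebox Superdex. AUC can separate a change in shape from a change in subunit count, and visible absorbance shows which species carries the cluster. Confirm that the facility can load anaerobically or lend you cells.

1. Make a true apo sample. Colorless protein can still contain disulfides or a metal such as zinc, which may bridge cluster cysteines and make a monomer purify as a dimer. Save a little untreated, and incubate the rest overnight in the box at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Brief EDTA may not suffice. Add 5 mM DTT for an hour or two, then desalt thoroughly.

2. Reconstitute half overnight in 5 mM DTT with about five equivalents each of iron and sulfide (up to twelve if needed), and mock-treat the rest. Besides the N-terminal [4Fe-4S] site on each chain, check your construct for C-terminal cysteines that could bridge subunits.

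3. Run both, plus the untreated sample, at matched concentrations over the Superdex in 25 mM HEPES, 150 mM NaCl and 0.5 mM TCEP at pH 7.5, with fresh standards. This removes iron sulfide colloids and DTT, which interfere with the optics. Measure iron and sulfide per chain and save buffer for the reference sectors. A shift to monomer after stripping implicates a metal bridge, which you can check with a folded Cys-to-Ala mutant of that site. A dimer that survives both mutation and metal removal probably has a real protein interface, so both forms could still be dimers.

4. Load about 400 µL each of apo and holo at 0.1, 0.3 and 0.7 mg/mL, which takes 0.44 mg per form. Drop the middle concentration if recovery is poor. A sedimentation coefficient that rises with concentration indicates reversible association.

5. Spin promptly at about 42,000 rpm and 20 °C, recording 280 nm and, for the most concentrated holo sample, 400 nm. Expect roughly 3 S for a compact 38 kDa monomer and 4.5 to 5 S for a dimer, but report fitted masses too. Before booking, check that a little holo protein keeps its color and elution position overnight when sealed, since bridging clusters can decay even without oxygen.

Mass photometry is only a rough cross-check, because 38 kDa is near its lower limit, and air and nanomolar dilution could both split a dimer. Native MS is better if cluster stoichiometry matters most and the facility can spray anaerobically. If sealed AUC isn't possible, try borrowing a MALS detector for the glovebox column.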